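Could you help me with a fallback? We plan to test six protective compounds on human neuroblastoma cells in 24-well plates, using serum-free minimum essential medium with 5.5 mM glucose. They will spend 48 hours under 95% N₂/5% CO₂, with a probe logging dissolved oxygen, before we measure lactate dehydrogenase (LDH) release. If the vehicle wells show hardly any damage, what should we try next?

Most people would hunt for a leak, but your probe will already tell you whether oxygen stayed low.

I would look at the fact that you are restricting a supply while also removing a stimulus to consume it. A shortage hurts only when spending outruns what is left, so an idle system can survive a cut that would ruin a busy one.

Your cells can still make ATP from glucose. Without serum they make less protein, which is a major ATP expense, and glycolysis probably covers their remaining needs. They can stay largely intact for three days, leaving even an excellent compound nothing to rescue.

Omitting serum can therefore abolish most of the injury, and restoring it is the next thing to try. Equilibrate complete medium containing 10% fetal calf serum under your gas for about 15 hours, and put it on unstarved cells immediately before hypoxia. Subtract cell-free blanks to account for the serum's own LDH. The effect is known from one line, and labs differ, with some non-neuronal tumour lines dying more when serum is cut. Before using any compound, run hypoxia and normoxia, each with and without serum, for 24, 48 and 72 hours, and choose clear but incomplete injury.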